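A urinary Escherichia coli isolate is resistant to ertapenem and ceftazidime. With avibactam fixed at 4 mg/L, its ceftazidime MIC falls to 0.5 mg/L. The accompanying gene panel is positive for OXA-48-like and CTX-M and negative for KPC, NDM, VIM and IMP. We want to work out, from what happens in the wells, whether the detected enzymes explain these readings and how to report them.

Most people would first credit avibactam with blocking serine enzymes, and here that is correct. Growth occurs when hydrolysis keeps ceftazidime below an inhibitory level. Total hydrolysis is the sum of serine enzyme and metalloenzyme contributions, and avibactam suppresses only the first. A low MIC therefore implies that the second is small, either because no functional metalloenzyme exists or because zinc-poor broth limits it. Without direct testing, those explanations are indistinguishable. Here the panel found no NDM, VIM or IMP. OXA-48-like explains the ertapenem result and CTX-M the ceftazidime result, so report the combination as susceptible.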